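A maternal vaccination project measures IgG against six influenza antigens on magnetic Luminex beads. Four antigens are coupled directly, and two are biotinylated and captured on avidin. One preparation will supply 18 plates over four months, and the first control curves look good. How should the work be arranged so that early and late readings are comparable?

Within the linear range, signal for antigen j is roughly S = g × C × A_j(t). Here g is plate gain, C is antibody concentration, and A_j(t) is accessible antigen after storage time t.

Plate-wide normalization removes g. However, weeks at 4°C can raise A_j for one protein and lower it for another, especially avidin-captured ones. No shared factor cancels both, so we must hold A_j steady. Coupled beads generally tolerate one freeze-thaw, which gives the procedure.

Immediately after coupling, loading and blocking, freeze single-run aliquots of each region at −80°C, protected from light. Use PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Each plate needs 96 × 500 × 1.25 = 60,000 beads per region, including excess. Thaw, resuspend and pool on run days, never refreezing.

Test the assumption after 24 hours with triplicate positive-serum dilutions on thawed and refrigerated beads. Curves should overlap, with CVs generally below 10%. Couple failing antigens fresh in smaller batches. The six-month frozen limit rests on one laboratory's practice, so chart freshly thawed control serum by antigen on every plate.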